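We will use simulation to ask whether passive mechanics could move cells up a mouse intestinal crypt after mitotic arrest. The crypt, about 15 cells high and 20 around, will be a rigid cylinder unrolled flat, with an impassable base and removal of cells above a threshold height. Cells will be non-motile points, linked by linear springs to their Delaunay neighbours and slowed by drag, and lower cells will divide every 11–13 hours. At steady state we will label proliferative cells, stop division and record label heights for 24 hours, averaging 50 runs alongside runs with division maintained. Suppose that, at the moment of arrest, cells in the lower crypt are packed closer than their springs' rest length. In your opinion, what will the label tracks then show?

Stopping division leaves the existing compression in place. The crowded springs will expand, and because the base is impassable and cells are removed at the top, net movement must be upward. Could relaxation finish too quickly to see? Drag prevents an instant adjustment, and expansion across 15 rows takes much longer than relaxation of one spring. The drag-to-stiffness ratio sets the duration, while the stored compression sets the distance.

The labels will therefore keep rising after arrest, initially at nearly the control speed, with higher cells moving furthest. They will then slow towards a plateau and fall behind the dividing controls, showing that passive mechanics alone can produce temporary upward movement.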